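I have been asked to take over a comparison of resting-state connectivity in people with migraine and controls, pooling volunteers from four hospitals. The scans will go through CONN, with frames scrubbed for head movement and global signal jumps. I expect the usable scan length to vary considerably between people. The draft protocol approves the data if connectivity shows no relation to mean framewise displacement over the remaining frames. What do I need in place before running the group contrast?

That displacement figure tells me nothing directly about what was thrown away. Connectivity can pass against it and still track frame loss, possibly through noisier or biased estimates in heavily scrubbed people. If patients lose more frames, I would carry that dependence straight into the contrast.

So I need three columns per person: mean displacement, frames scrubbed and proportion retained. Using denoised connections among 1,000 fixed grey matter voxels, I'll correlate strength with each column within each hospital, then permute participants for a null. I'll adopt the usual target of over 95% overlap on every column.

Next I'll remove anyone with corrupted images, failed normalisation or retention more than three interquartile ranges under the full dataset's lower quartile. Together those removals clear most failing sites, but I must recompute all three scores to see whether they clear mine.

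Four passing hospitals can still fail on proportion retained once combined, so the pooled data get their own run. I'll amend the protocol now and leave the migraine contrast untouched until exclusions and denoising are frozen.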